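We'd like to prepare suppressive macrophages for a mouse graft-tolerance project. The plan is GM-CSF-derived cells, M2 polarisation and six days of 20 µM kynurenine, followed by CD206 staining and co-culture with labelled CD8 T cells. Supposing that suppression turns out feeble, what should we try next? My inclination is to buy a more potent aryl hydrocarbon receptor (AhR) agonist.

A stronger agonist makes sense only if the receptor is what limits you, and you are supplying a compound that cells can use as raw material. Where the active substance has to be manufactured first, the response lags behind dosing. An early harvest looks weak, and a substitute that fits the same receptor but can't enter the pathway may do nothing useful.

Your macrophages convert kynurenine to quinolinate, and the CD206 rise takes about nine or ten days. Day six could make you discard a workable approach, and the new agonist would supply no quinolinate at all.

Try quinolinate itself. It is the likely mediator, probably working through NMDA receptors to remove Foxo1's restraint on PPARγ, and at 20 µM it raises CD206 within about a week. Compare it with equimolar kynurenine and vehicle at six and nine days. Duplicate those arms with UPF648, which blocks kynurenine 3-monooxygenase, and verify by mass spectrometry that quinolinate production drops. Begin co-cultures near five T cells per macrophage, adjusting until control macrophages barely suppress. If the inhibitor cancels kynurenine's effect and leaves quinolinate's intact, prepare your cells with quinolinate. Return to AhR if a kynurenine response persists through a verified block.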